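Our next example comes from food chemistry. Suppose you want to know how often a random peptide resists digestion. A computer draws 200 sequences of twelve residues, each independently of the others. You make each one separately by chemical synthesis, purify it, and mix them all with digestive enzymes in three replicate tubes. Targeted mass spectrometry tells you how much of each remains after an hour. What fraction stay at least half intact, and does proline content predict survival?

Count each peptide once and use the ordinary analysis. When would that mislead you? In libraries that are cloned and propagated, one ancestor can spawn close variants that survive read filters and recur across replicates, sometimes forming a fifth of the entries. There you would cluster similar sequences first and treat families as your observations. But these peptides were drawn independently and made individually, and nothing in the tubes reproduces. You have 200 independent draws. So divide the survivors by 200, attach a binomial interval, and fit survival against proline content across all the peptides.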